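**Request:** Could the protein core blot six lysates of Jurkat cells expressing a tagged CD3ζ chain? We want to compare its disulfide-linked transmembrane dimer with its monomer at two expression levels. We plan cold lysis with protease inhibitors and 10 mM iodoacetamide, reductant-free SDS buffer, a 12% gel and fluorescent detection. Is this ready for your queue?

**Reply:** Nearly, but we would like to run one pilot lane. You are withholding a treatment that helps take proteins apart, while counting on two bands to represent everything in the tube. Conditions mild enough to save one linkage may also leave larger assemblies intact, and whatever stays in them goes uncounted. If your monomer is held back more than your dimer, the chain will appear more completely paired than it is. If that loss varies with expression, it could create the very difference you are testing.

The precedent is the C-terminal fragment of the p75 neurotrophin receptor. Without reductant it can give a heavy smear and little monomer, probably through aggregation, and iodoacetamide is no guarantee against this. Using 1% β-mercaptoethanol, instead of none or the usual 5%, clears the smear while keeping its Cys257-linked transmembrane dimer. That figure comes from one laboratory, and for CD3ζ we have only a suspicion.

Please send a spare aliquot so that we can inspect a whole reductant-free lane. If it is clean, your plan stands. If it smears, we will compare 0%, 1% and 5%, separated by empty lanes because reductant diffuses. We will look for a clearer monomer with the dimer retained, go lower if 1% breaks the dimer, and then give all six samples the same concentration and heating.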